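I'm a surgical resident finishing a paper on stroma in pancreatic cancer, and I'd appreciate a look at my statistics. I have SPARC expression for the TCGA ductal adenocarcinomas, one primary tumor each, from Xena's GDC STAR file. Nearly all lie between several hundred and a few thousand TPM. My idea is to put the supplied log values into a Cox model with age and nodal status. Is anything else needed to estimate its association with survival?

Your approach is sound. I ask for parallel models from separately processed data when a transcript is barely detected, at roughly 1 TPM or less, because the handling of a few reads can then rearrange patients. Your SPARC values run into the hundreds and thousands, so that concern doesn't apply.

Go ahead with the STAR file without logging it again. Keep expression continuous, divide by its standard deviation, and adjust for age and nodal status as planned. Check proportional hazards, then give the hazard ratio and confidence interval, citing the release you used.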